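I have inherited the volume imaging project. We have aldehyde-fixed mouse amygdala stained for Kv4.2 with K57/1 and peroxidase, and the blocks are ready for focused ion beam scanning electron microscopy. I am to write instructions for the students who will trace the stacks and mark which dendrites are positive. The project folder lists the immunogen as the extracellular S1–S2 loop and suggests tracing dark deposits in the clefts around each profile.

Before I write anything, I need to know where this antibody actually leaves its product. The folder reasons from the immunogen, but in fixed rodent amygdala K57/1 gives product inside dendrites. Its gold labeling is cytoplasmic too. Changing the microscope will not move the deposit, so students searching the clefts would call positive dendrites negative.

My draft rule will therefore be to mark profiles containing product. Since the evidence behind that expectation is narrow and the mechanism unknown, I will test it on a small volume first, recording deposits both inside and outside cells. I also need identically processed knockout tissue and neighboring sections stained with a C-terminal Kv4.2 antibody. If the internal product vanishes in the former and matches the latter, I will treat it as specific.

Peroxidase product diffuses, so it tells me the compartment without giving a precise binding site. For any statement about the membrane itself, I will add immunogold on permeabilized sections and score both sides. The students can start tracing once the pilot has settled the rule.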